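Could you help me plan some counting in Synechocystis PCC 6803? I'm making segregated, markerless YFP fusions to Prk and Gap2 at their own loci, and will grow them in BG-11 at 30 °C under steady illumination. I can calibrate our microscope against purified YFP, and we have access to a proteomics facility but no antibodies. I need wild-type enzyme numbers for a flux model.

Include an untagged comparison. In Synechococcus elongatus under constant light, C-terminal mNeonGreen-3xFLAG approximately halves both enzymes, so even accurate counts can understate native levels. Your species and tag differ, which makes automatic doubling unjustified too.

Grow matched replicates of wild type and each fusion. Have the facility quantify peptides common to tagged and untagged enzyme, normalized to total protein rather than the partner enzyme, which might also shift. Calculate tagged over wild type. Keep your YFP counts if that ratio is about one, and otherwise divide by it before fitting fluxes.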